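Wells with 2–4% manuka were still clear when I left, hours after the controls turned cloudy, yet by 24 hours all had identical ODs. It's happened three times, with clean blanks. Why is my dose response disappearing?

Most likely your dose response is in the lag time, and the 24 hour reading misses it. At 2–4%, manuka is often below the MIC, so it delays growth without preventing it. The bacteria detoxify methylglyoxal, which also reacts with the broth, and then grow to the same plateau as the controls. Three repeats with clean blanks suggest the delay is real.

Run the plate overnight in a reader at your usual temperature, measuring OD600 every 10 to 15 minutes with shaking. Subtract a matching honey blank for each dilution and plot the time to reach a fixed OD, say 0.1, against concentration. Curves that shift later with dose but keep the same slope indicate a delay, while shallower ones indicate slower growth. Without a kinetic reader, start one plate in the morning and another in the evening from equivalent cultures, and read both hourly through the working day.

Two other things could contribute. A heavy inoculum uses up the inhibitor sooner, so aim for about 5 × 10^5 CFU/mL and confirm it by plating. Dense cultures can also exceed the reader's linear range and look alike, so dilute a few final wells fivefold and read them again. If they separate, the reader was hiding a difference in yield.

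For an MIC, extend the series to cover about 2 to 30% w/v, make the honey dilutions fresh, and read at a fixed 18 to 20 hours. Include a sugar-matched control to account for osmotic effects at the top end. Fill the outer wells with sterile water to limit evaporation, and warm the lid so condensation doesn't spoil the early readings.

If you need to know whether the cells are just stalled or mostly killed before survivors take over, plate for counts at 0, 2, 4, 8 and 24 hours, since a clear well looks the same either way. Keep your existing results too, as they show temporary inhibition with an MIC above 4%.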